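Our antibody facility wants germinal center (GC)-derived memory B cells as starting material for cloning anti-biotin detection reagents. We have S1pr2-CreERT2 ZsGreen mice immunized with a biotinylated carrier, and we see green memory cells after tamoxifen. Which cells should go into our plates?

GC-derived memory cells have generally divided more than those formed directly from activated cells. Your driver labels both, even with late tamoxifen, so perhaps half are GC-independent. Breed in Vav-tTA and tetO-H2B-mCherry, give doxycycline on days 6–12 and tamoxifen on day 9, then plate green memory with GC-like mCherry dilution. Switched-only gates lose many true GC descendants. Bait establishes binding but can enrich GC-independent cells. Evidence across labs is mixed, and haptens may behave differently, so sequence some dim and bright cells to confirm that dim ones carry more mutations.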